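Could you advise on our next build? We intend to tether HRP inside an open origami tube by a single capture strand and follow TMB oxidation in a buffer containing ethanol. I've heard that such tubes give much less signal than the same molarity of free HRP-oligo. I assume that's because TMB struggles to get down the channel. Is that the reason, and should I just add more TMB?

Open tubes can indeed fall far short, especially in TMB with ethanol, but the cause hasn't been established. Slow diffusion is one candidate. The DNA surroundings might also slow HRP, or many tubes may contain no active enzyme. Nor do all labs see a loss: well-loaded closed cages can beat free HRP roughly tenfold with ABTS at pH 7.5.

Extra TMB is unlikely to rescue you, because the Michaelis constants shift only moderately. I would do this:

1. Build with four capture strands. In such tubes that roughly triples the rate, though a shortfall remains.
2. Put captureless tubes through loading and cleanup. Repurify your samples if this control is appreciably active.
3. On one plate, compare loaded tubes at 0.1–40 times the conjugate concentration with conjugate plus captureless tubes. Keep ethanol, salts, pH and TMB identical.
4. Using blank-subtracted initial slopes in the proportional range, divide rate per mole of tubes by rate per mole of conjugate.

Divide your usual conjugate concentration by that ratio, and size the build for the resulting tube concentration.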